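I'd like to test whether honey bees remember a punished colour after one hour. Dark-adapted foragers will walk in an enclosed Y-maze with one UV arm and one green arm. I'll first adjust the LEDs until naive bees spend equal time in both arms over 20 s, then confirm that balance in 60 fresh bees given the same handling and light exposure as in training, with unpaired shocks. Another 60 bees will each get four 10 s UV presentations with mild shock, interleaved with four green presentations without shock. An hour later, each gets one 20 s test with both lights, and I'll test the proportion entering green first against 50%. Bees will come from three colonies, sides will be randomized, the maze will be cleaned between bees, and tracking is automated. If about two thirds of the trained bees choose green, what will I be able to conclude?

Two thirds is 40 of 60 bees, which differs from 50% with a p value of roughly 0.01. What that means depends on whether bees with no colour memory would really split evenly.

Several reasons for doubting that are already covered. Randomized sides deal with turning bias, cleaning deals with scent marks, and automated tracking removes your own expectations. Shock or repeated light exposure could shift colour preference without any association, but your unpaired bees experience both.

The difficulty is that you balance the lights on time spent over 20 s and then test on first entry. A dark-adapted bee is likely to run towards whichever light pulls harder at the junction. How long she stays also depends on her eyes adapting, her walking speed and what she does at the end of the arm. UV can signal a way out to an enclosed bee, so she might linger there trying to escape even if green more often draws her in first. The reverse is possible too. Equal time could therefore coexist with 65% entering green first, in which case your result would show no learning, or with 35%, in which case it would show a great deal. I can't predict the direction, but I am sure that one balance does not guarantee the other.

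As written, you could conclude that trained bees tend to enter green first, but not yet that they remember the punishment. Fortunately, the tracks from your unpaired bees will contain the baseline you need. Comparing two estimated proportions does cost precision, though, and 40 of 60 against 30 of 60 would fall just short of conventional significance.

So make the main test a comparison of first entries between paired and unpaired bees, run alongside each other with the same one-hour delay and dark adaptation. Raise the numbers to about 140 per group, which gives roughly an 80% chance of detecting two thirds against a half. If the paired bees choose green clearly more often, you can conclude that they retain an association between that light and shock for an hour.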